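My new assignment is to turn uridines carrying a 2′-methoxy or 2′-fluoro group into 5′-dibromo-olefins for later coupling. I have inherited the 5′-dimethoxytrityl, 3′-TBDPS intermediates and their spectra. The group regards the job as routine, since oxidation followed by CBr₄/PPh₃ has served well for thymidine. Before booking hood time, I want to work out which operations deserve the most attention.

My instinct is to fuss over dry solvents, but the free uracil NH matters more. Unlike thymidine, these substrates tend to give very little olefin and a highly polar material that no amount of forcing rescues. Perhaps their sugar pucker lets the base reach the aldehyde. That explanation is unconfirmed, but the remedy is N3 benzoylation.

Order matters because benzoyl chloride would esterify an exposed alcohol. So I will first treat the tritylated compounds with benzoyl chloride and diisopropylethylamine, at 1.5 and 1.8 equivalents, in room-temperature pyridine for 3–4 hours. Only after working that up will I uncover the 5′-hydroxyl with trichloroacetic acid and triethylsilane.

Each purified alcohol should lack the NH resonance and show a benzoyl carbonyl around 168–170 ppm. Then I can try IBX oxidation and the usual olefination on a little of it, expecting to lose about half across the pair. Counting from my inherited intermediates, I should budget roughly three moles per mole of product. If polar material still dominates, I will check whether the benzoyl survived.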